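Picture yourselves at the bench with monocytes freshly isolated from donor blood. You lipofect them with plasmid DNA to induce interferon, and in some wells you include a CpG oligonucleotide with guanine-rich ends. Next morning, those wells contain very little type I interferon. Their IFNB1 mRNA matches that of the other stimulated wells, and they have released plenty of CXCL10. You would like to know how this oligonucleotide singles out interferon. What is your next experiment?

The telling detail is that the message survived while the protein vanished, after G-rich DNA was transfected. That should make you think of translation. You may object that cells secreting CXCL10 must be making protein normally. But CXCL10 can escape a global shutdown, even in a culture that is losing viability.

So set up untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control whose terminal guanines are replaced by thymines. Measure viability, and try several batches, since some also lower interferon mRNA and CXCL10.

Your main experiment is a polysome profile. About eight hours after transfection, add 100 µg/ml cycloheximide to hold ribosomes in place. Separate cytosolic lysate on a 10–50% sucrose gradient and follow absorbance at 254 nm. If the polysomes collapse, the shutdown is global.

Now ask which messages keep their ribosomes. Take about four fractions, spike each with equal foreign RNA, extract, and run RT-qPCR. Calculate 2^(Ct_spike − Ct_target) and divide by that transcript's total across fractions. Escape looks like CXCL10 going heavier as IFNB1 goes lighter.

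If you lack gradients, give 1 µg/ml puromycin for ten minutes at six hours, then compare a puromycin immunoblot with total protein staining. That answers only the global question.

Then check the alternatives. Look for retained interferon in lysates, using brefeldin A as a positive control. Complex the two DNAs separately to test delivery. Add cycloheximide at several times; if both cytokines fall alike, a head start for CXCL10 is unlikely.

Don't let unchanged eIF2α or S6 phosphorylation reassure you, and follow endogenous transcripts, since untranslated-region reporters can miss the escape. Caspase inhibition can restore secretion merely by raising mRNA, so measure mRNA and puromycin incorporation in every rescue.

Finally, the direct translation evidence comes from THP-1 cells, so your primary cells need their own measurement. The sensor and escape mechanism remain unknown.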